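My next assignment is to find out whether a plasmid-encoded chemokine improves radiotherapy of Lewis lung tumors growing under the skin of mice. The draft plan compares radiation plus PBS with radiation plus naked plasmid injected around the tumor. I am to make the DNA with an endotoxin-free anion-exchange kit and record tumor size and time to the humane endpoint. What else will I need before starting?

These two arms differ by a whole DNA preparation, so I could not assign any benefit to the chemokine. I need radiation plus identically prepared empty plasmid as my main control.

My reason comes from B16F10 melanoma, where empty EndoFree pcDNA3.1 injected around established tumors slows them while assaying at under 0.1 EU/ml. Vector given a further Triton X-114 extraction is nearly inactive there. That pattern isn't established for irradiated lung tumors, but it tells me where to start. I'll keep the PBS arm and look for a gap between it and empty vector. I must look at tumor size, since the melanoma effect brings no significant survival gain.

If there is a gap, I'll be tempted to blame CpG and change backbones. That would be premature, as something co-purifying with the DNA could also be responsible. My first move will be three rounds of Triton X-114 on both plasmids: mix, chill, warm, spin and save the upper phase. Then I'll precipitate the DNA and retest the chemokine against equally extracted empty vector.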